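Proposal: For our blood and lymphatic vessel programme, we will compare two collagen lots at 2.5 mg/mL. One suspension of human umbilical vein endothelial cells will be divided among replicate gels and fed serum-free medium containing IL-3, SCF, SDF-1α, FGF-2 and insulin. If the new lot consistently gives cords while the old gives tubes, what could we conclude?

Review: One recipe across two groups invites caution, because groups with different requirements can be ranked merely by how well it suits them. Dermal lymphatic cells suffer this way in your medium, making apparently unstable cords, whereas adding forskolin, IBMX, SB239063 and tubacin from the outset gives open networks within three days.

That bias, however, requires cells whose needs the recipe misses. Umbilical vein cells are blood endothelium, for which it was developed, and both groups come from one suspension. You could conclude that the new lot performs worse in this assay. Proceed with the five factors as written.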